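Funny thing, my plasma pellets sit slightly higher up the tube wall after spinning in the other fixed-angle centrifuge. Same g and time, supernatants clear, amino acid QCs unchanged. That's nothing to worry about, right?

Right, that's nothing to worry about. The other rotor most likely holds the tubes at a slightly different angle. Pellets collect on the outer wall, and the closer the tube is to vertical, the higher up that wall they tend to sit. Clear supernatants and unchanged amino acid QCs tell you the spin is doing its job, so carry on with either centrifuge at the same settings.

The only practical difference is where your pipette tip goes. Load the tubes with their hinges facing outwards so the pellet always forms on the hinge side, then draw off the supernatant from the opposite wall.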